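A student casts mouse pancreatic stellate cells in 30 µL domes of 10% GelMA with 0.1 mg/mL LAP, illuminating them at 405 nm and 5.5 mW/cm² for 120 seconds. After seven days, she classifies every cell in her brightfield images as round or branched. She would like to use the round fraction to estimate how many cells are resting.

Dead cells also look round, so approximately, round fraction = d + (1 − d)r, where d is the dead fraction and r is the fraction of survivors remaining round. Even her modest dose, 5.5 × 120 = 660 mJ/cm², can make d large when LAP is present, probably through radicals. She must therefore measure d by live/dead staining. Since gelation requires those radicals, protection belongs inside the cells. It follows that she should incubate them with 5 mM N-acetylcysteine for two hours, wash three times, and embed promptly. This lowers d without eliminating it and lets survivors form networks.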